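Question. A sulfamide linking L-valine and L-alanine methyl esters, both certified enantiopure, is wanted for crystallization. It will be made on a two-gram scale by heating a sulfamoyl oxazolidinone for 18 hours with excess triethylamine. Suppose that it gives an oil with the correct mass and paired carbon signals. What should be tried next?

Model answer. Poor starting materials are the obvious worry, but both are enantiopure. The synthesis, however, holds sensitive molecules under reactive conditions for hours, and such conditions can alter more sites than the one intended. Similarly, a kinase supplied to phosphorylate a peptide probably also modifies its linker, which can then be mistaken for the peptide in a crystal structure.

The extra sites here would be the α-carbons, so further crystallization trials might be spent on mixed diastereomers. Hot base probably explains such mixtures from aspartate and glutamate esters, though for this pair it remains a suspicion.

Treat the paired signals as possibly a major product, and measure the methoxy ratio. Then make the sulfamoyl chloride by heating one hydrochloride with 3.3 equivalents of sulfuryl chloride, without base. Add triethylamine to both partners on ice, and stir for 30 minutes at room temperature. The second signals should shrink or vanish.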